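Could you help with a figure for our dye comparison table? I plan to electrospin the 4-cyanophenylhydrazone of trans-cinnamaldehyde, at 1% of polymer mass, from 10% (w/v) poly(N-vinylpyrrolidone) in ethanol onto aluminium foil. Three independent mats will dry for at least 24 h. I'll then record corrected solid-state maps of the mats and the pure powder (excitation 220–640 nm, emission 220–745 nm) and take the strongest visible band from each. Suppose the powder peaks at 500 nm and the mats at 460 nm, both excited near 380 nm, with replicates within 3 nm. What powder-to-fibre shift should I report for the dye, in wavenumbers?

Let's convert each peak to wavenumbers before subtracting. The powder at 500 nm sits at 20,000 cm⁻¹ and the mats at 460 nm sit at 21,739 cm⁻¹, a gap of 1,739 cm⁻¹. We then need to ask whether both bands belong to the dye.

Poly(N-vinylpyrrolidone) makes up 99% of the mat and can give a weak blue glow under ultraviolet light, so could we be measuring the polymer? To set the peak, it would have to rival the dye's emission. A 1% loading is roughly 0.05 M dye, and a conjugated hydrazone like this should have an absorption coefficient of tens of thousands per molar per centimetre near 380 nm. That gives an absorbance of roughly 0.1 to 0.2 per micrometre of solid, while the polymer barely absorbs there. The dye therefore takes nearly all the absorbed light, and the glassy matrix restrains the twisting that would otherwise quench it. It would have to be almost nonfluorescent to lose out, which is unlikely given its emission as a powder and the shared excitation near 380 nm. A dye-free mat would be an easy confirmation, but we should expect only a small background.

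We should also consider reabsorption in the neat powder, which can trim the blue edge and push the apparent maximum to the red. With excitation peaking about 120 nm below the emission, that is more likely to nudge the peak than to create a 40 nm gap. A blue shift is also what we would expect on separating packed dye molecules in a polymer.

We can report a powder-to-fibre blue shift of about 1,740 cm⁻¹ (500 to 460 nm, excitation near 380 nm). Allowing 3 nm on each peak gives roughly ±200 cm⁻¹, so the table entry is best written as +1,700 ± 200 cm⁻¹, defined as fibre minus powder emission maximum.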